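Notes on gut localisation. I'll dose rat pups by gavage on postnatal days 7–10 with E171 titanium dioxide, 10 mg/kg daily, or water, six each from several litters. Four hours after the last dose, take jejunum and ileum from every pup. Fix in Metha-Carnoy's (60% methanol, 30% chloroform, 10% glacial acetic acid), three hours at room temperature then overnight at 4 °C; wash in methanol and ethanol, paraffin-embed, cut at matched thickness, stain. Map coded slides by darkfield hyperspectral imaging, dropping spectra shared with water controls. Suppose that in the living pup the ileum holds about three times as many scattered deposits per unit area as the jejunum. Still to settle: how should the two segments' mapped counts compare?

If these maps gave you the wrong ratio while the water controls stayed blank, I would first suspect something that removed particles before imaging, since a particle-free gut cannot reveal losses. The candidate is the overnight stay in 10% acetic acid, which could strip out an acid-soluble oxide. Titanium dioxide, however, needs something like hydrofluoric or hot concentrated sulfuric acid to dissolve, and it will survive this fixative, the alcohols and the wax. Loose luminal material may wash away, but particles within cells or fixed mucus should largely remain. Erasing your difference would require the ileum to lose two-thirds of its deposits while the jejunum lost none, which is implausible.

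The other step is the mapping. The vacuolated enterocytes of suckling ileum give a different background from jejunum, so spectral filtering could discard more real signal in one segment, and crowded deposits could merge. But pigment-grade titania scatters far more strongly than tissue, and your deposits are scattered, so both effects should be modest. Shrinkage will raise counts per area somewhat, but similarly in both segments.

You should therefore find about three times as many mapped deposits per unit area in the ileum as in the jejunum, with water controls near zero. Absolute counts will miss the smallest particles, but the ratio should carry through. Go ahead as planned, counting discrete deposits per area of the same tissue compartment and comparing the segments within each pup.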